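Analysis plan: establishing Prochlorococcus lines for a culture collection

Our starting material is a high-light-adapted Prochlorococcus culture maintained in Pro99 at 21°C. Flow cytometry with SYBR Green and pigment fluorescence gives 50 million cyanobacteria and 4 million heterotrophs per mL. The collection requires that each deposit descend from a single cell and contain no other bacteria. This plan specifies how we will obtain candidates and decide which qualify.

We will spot cells onto 0.2 µm polyethersulfone filters over soft Pro99 agarose containing sulfite, bicarbonate and 100,000 live Henriciella cells/mL. Spots will be dried completely before incubation. This retains the chemical support lost in liquid dilution and prevents the swimming that probably contaminates pour-plate colonies.

The mean input, λ, equals concentration times volume. Our 10 µL spots at 500, 250 and 125 cells/mL therefore give λ values of 5, 2.5 and 1.25.

After four to six weeks, we will score every spot, comparing mean colony counts with λ and the empty fraction with exp(−λ), which is 29% at the lowest input. Agreement will support single-cell origin. If recovery is much lower, we will report clonality as uncertain.

With r = 0.08 heterotrophs per cyanobacterium, exp(−λr) predicts that 90% of the most dilute spots start clean. Because this assumes independent dispersal, we will test every colony picked from them. A line must leave marine broth clear for three days and show no SYBR-stained cells lacking chlorophyll, including after scale-up. Contaminated lines will be replated.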